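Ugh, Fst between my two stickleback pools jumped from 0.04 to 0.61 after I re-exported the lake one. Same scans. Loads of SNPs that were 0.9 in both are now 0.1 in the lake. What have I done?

You've almost certainly switched which allele is being counted in the lake file. A frequency of 0.9 for one allele is 0.1 for the other, so the pools now look nearly opposite at SNPs where they actually agree. Your scans should be fine.

Most likely the re-export used a different allele or strand convention, such as A/B, TOP or forward, which flips only some SNPs. Next likeliest is that your import step picks the counted allele separately for each file, for instance by taking the minor allele. Otherwise, you may have exported the other allele's frequency or swapped the two intensity columns, which flips everything.

To tell which, plot the new lake frequencies against the old ones, matched by SNP ID, or against the other pool if you overwrote them. An X shape means a subset has flipped, pointing to the convention or a different annotation file. An inverted V, with nothing above 0.5 in the new values, means you have minor allele frequencies. A single downward diagonal means everything has flipped, so correct the column choice or take one minus the frequency.

The cleanest fix in every case is to export both pools together, with the same annotation, cluster file and settings, and count the same named allele in both. Join on SNP ID and have your script select columns by name. If you can't re-export, align both files using their allele labels and the array annotation, dropping any A/T and C/G SNPs whose strand you can't establish. Don't just flip the SNPs that look wrong, because that would also erase real differences, and sticklebacks can have very large ones at loci such as Eda.

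Afterwards, the old and new lake values should sit on the rising diagonal and Fst should return to about 0.04. Check the allele labels on your top remaining outliers, since a few leftover flips would barely move the average but would look just like selection.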